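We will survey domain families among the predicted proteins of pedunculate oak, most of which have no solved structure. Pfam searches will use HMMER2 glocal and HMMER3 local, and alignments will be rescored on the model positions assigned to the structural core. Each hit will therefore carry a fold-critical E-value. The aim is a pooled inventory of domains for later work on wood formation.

An inventory pooled straight away at 0.1 could contain many false domains, admitted on different terms by each program. For SCOP sequences against Pfam, HMMER3 needs a fold-critical cutoff about 100 to 1,000 times stricter than HMMER2 to pass an equal fraction of reported wrong hits. That gap is not established for queries without structures, so we will count errors on the closest labelled examples.

Our target will be at most one wrong hit per twenty queries. We will select a few hundred plant sequences of known superfamily, as similar to the oak set as possible, and search and rescore them with the survey settings. Hits outside the full set of models for a query's superfamily will count as wrong, once the strongest have been examined for true relatedness. For each program and candidate cutoff, we will report the fraction of wrong hits retained, their number per query and the correct hits sacrificed.

If one cutoff gives both programs similar verified errors within our target, we will share it. Otherwise, each will receive its own cutoff meeting the target before pooling.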